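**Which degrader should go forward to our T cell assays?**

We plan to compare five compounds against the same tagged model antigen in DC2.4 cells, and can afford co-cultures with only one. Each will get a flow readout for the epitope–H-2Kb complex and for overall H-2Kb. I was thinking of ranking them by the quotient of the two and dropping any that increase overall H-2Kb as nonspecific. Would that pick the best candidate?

You could end up discarding your best compound. Destroying an antigen can increase the total of the allotype presenting it, so your filter may remove a specific degrader, while your quotient would cut its score by whatever factor the total rose. That rise is known in BMC-2 macrophages. It hasn't been established in DC2.4, although the extra epitope presentation has, so make room for it.

Run every compound and vehicle on tagged-antigen, untagged-antigen and parental cells. Take a time course that includes two hours, since a late reading can miss the peak. Stain for the complex, H-2Kb and non-presenting H-2Db in separate tubes.

Set aside compounds that raise totals in parental cells or alter the untagged antigen's level or presentation. If one raises both allotypes only in expressing cells, investigate other target peptides or effects of target loss before advancing it.

For the rest, subtract parental staining from the complex signal and score 100 × (1 − vehicle/treated). Keep total H-2Kb in its own column, outside the score. Send the compound with the highest reproducible peak score to co-culture.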